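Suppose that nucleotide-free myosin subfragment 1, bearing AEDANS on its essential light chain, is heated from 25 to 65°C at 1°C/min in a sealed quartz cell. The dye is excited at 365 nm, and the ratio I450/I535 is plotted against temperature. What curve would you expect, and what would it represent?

Model answer: Only one partner in a separable pair is labelled. When such a pair parts, the probe exchanges the environment of the complex for that of its own subunit. No general rule says which is less polar, so prediction requires knowing both.

Here the partners are the light and heavy chains, and limited spectra place the free light chain about 5 nm to the blue of the bound one. Anyone equating release with exposure would predict a fall in the ratio, and then misread a rise as burial.

Expect a sigmoidal rise centred near 45°C, probably reflecting light-chain release as the regulatory domain unfolds. To justify that assignment, measure the same labelled chain free and bound before heating, and confirm that their difference has the same sign as the step. Then heat the free chain identically, which should give no transition in the ratio.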